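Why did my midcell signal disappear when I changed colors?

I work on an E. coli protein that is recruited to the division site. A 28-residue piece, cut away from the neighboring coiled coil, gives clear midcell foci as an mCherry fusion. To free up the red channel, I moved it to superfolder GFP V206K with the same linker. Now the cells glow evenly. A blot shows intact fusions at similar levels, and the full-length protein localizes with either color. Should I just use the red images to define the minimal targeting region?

Best answer: Hold off, because the green result may show what the piece does unaided. V206K keeps that GFP monomeric, whereas mCherry apparently self-associates enough in bacteria to stand in for a missing coiled coil. The difference can be nearly all or nothing. Diffuse tag-only or point-mutant controls would not exclude this, because foci could require both binding and pairing.

Make two dimerizing superfolder GFP fusions, one with alanine at 206 and another with N149Y, preserving the linker and tagged end. Image them beside your monomeric fusion and each free tag, again checking integrity and abundance. Count the share of fluorescent cells with midcell foci in three cultures, about 100 cells apiece.

If both variants restore foci and the free tags stay diffuse, call the piece sufficient when dimerized. Rescue by adding a leucine zipper to the V206K fusion would back that up. If neither variant works, report tag-dependent localization of unknown cause. Support for the mCherry explanation is still slim, so the color swap alone cannot establish it.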